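Picture a tiny lipid bubble holding a gene for a broken enzyme. Without that enzyme's product, a nucleotide, the gene can't be copied. Now mix in bubbles containing working enzyme, and the broken gene multiplies. The nucleotide probably leaks across, making a useless variant look productive.

Or take a marmoset with a transgenic twin. On limited evidence, his sperm can glow with no detectable transgene, possibly because immune cells acquired from the twin leave fluorescent protein on them. Both readouts tempt us to assume that molecules stay where they began.

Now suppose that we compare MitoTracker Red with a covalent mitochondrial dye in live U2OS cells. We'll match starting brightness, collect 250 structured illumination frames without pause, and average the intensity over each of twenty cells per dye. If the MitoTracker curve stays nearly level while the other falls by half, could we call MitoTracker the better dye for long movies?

Notice that we're averaging over a region larger than our target. Anything that escapes the target and stays detectable keeps earning credit. The mitochondrion is our bubble, the dye is our nucleotide, and the glow, as with those sperm, needn't certify what we think it does.

Here we know the route. Light injures mitochondria, and released MitoTracker Red accumulates in the endoplasmic reticulum. A cell can actually get brighter early on. So our apparent winner might be losing mitochondrial signal faster.

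To decide, segment the mitochondria in every frame, using the same automatic threshold rule for both dyes. Inspect early, middle and late masks. Measure the unfiltered images, subtract background, and set that curve against the whole-cell one. Report frames to 20% mitochondrial loss, then give stray fluorescence and swelling their own scores.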